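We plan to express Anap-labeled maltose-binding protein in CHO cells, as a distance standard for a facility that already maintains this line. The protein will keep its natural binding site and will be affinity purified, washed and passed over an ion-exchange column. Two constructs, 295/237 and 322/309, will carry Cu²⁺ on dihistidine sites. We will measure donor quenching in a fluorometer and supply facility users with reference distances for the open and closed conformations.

A hasty analysis could report a closed distance as the open one, an error of about 8 Å for 295/237 or 4 Å for 322/309. Anap-labeled protein with a wild-type pocket from HEK293T/17 cells can read closed and disregard maltose, even after long washing and ion exchange. A cellular ligand that stays bound is the probable, though unconfirmed, reason. Whether CHO material does the same is unsettled, so our assignments will depend on its response to maltose.

1. For each donor position, we will also prepare a control without the acceptor site.
2. We will record background-subtracted fluorescence before and after adding Cu²⁺, both without sugar and in saturating maltose.
3. With Q defined as fluorescence with Cu²⁺ divided by fluorescence without it, we will calculate E = 1 − Q(test)/Q(control). Distance follows from r = R₀(1/E − 1)^(1/6), where R₀ is the pair's Förster distance.
4. We will apply the deciding test. Maltose must increase quenching at 295/237 and decrease it at 322/309, corresponding to roughly 8 Å of shortening and 4 Å of lengthening. Somewhat smaller changes are acceptable, because Förster estimates tend to fall short of the crystal values.
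5. If the protein passes, we will retain the wild-type pocket and call the sugar-free sample open.
6. If it reads closed and stays there, we will introduce W340A. Purified from HEK293T/17 cells, this mutant switches reproducibly, typically giving distances within about 2 Å of both crystal structures. That makes it our starting remedy for CHO material, on which we will repeat steps 2 to 4.
7. We will measure the mutant at zero and 10 mM maltose. Its apparent affinity is near 0.3 mM, so 10 mM fills about 97% of sites, whereas 1 mM fills only about 77%.

We will release an open reference distance only for a preparation that passes step 4.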